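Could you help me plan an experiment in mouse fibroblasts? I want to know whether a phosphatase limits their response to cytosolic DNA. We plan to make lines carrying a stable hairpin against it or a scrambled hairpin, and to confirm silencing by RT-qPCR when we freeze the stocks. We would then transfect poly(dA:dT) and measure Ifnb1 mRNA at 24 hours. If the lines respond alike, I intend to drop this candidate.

Dropping it on that evidence could discard a real regulator, because a test at freezing doesn't show that the gene stays silenced during stimulation. In tamoxifen-resistant human T47D and MCF7 cells, 24 hours of transfected poly(dA:dT) brings shRNA-silenced FGFR1 mRNA partly or fully back, while its level in controls holds steady. Whether your phosphatase does this in fibroblasts is an open question, so start with a check.

1. Set up scrambled and knockdown cells, each mock-treated and stimulated.
2. Measure the phosphatase transcript in the very RNA you use for Ifnb1.
3. Divide its normalized level in knockdown cells by that in scrambled cells, separately for each treatment.

If that fraction rises with stimulation, blot for the protein across the 24 hours and add a group given only the delivery reagent. Should the protein return too, a knockout or acute inhibitor is the first thing to try.

If silencing stays equally deep, read Ifnb1 as planned. If the transcript rebounds and Ifnb1 shows no difference, call the experiment inconclusive and keep the candidate.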